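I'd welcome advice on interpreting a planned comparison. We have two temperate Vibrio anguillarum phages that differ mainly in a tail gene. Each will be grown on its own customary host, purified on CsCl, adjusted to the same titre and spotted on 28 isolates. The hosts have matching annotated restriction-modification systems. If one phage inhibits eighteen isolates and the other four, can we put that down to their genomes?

Most people would first ask whether one stock is simply more concentrated, but your matched titres cover that. I'd look at the fact that the things being compared are raised under different conditions. Such differences can persist through perfectly uniform testing and pass for inherited ones. Seedlings left longer in assay wells, for instance, show weaker, later daily rhythms under identical recording conditions, for reasons unknown. Two plant lines that waited unequally could seem to have different clocks.

In your design, each genotype comes paired with its own producing strain. If the broader phage comes from a host that yields broad stocks, you would credit the tail gene with something the bacterium supplied, probably DNA methylation that ordinary sequencing misses.

So you couldn't draw that conclusion yet. The propagation host alone can shift spot-test range severalfold, enough to explain four against eighteen. Neither CsCl purification nor matching annotations rules it out. Grow both plaque-purified phages on the same two permissive hosts, and spot all four stocks side by side at equal titre in triplicate. If the producer is responsible, breadth should follow the host. Attribute a difference to phage genotype only where it appears between stocks grown on the same strain.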